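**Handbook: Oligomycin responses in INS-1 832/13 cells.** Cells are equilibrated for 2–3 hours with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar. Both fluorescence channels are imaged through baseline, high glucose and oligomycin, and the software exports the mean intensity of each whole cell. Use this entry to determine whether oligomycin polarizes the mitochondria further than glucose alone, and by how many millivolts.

Whole-cell traces can mislead when rhodamine 123 is used in quench mode. That readout assumes constant mitochondrial fluorescence, so dimming by oligomycin can pass for hyperpolarization. TMRM at 7.5 nM is nonquenching, and the artifact does not apply. Use the whole-cell means as usual.

1. **Keep both indicators, tetraphenylborate and zosuquidar in every addition.** The cells exchange dye with the bath, so diluting it would change fluorescence without any change in potential.
2. **Record baseline, glucose and oligomycin in both channels.** TMRM uptake depends on the plasma membrane as well as the mitochondria, and glucose changes both potentials. The bis-oxonol lets you separate them.
3. **Record 20 minutes of TMRM decay in valinomycin, antimycin and oligomycin.** With mitochondrial potential collapsed, the decay shows how quickly dye leaves the cell.
4. **Step potassium up to 80 mM.** These known steps calibrate the plasma membrane signal.
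5. **Finish with paraformaldehyde and gramicidin in high potassium.** Complete depolarization provides the zero-potential reference.
6. **Subtract background and export whole-cell intensities.** Include the mitochondria, because unquenched fluorescence reflects the dye they have accumulated. There is no need for nuclear regions in these time courses.
7. **Apply the kinetic dye-redistribution model with measured mitochondrial volume fraction and dye binding.** Dye movement lags behind potential, and both quantities affect how much dye a cell holds at a given voltage.
8. **Check the glucose response.** Expect roughly 35–45 mV of hyperpolarization in responsive beta-cells. A very different value is a reason to inspect the cells and the calibration.
9. **Report the difference between the glucose and oligomycin plateaus.** Further hyperpolarization in the calibrated trace can be accepted as real. A flat response suggests that potential was already near its maximum, and does not show that ATP synthesis was absent.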